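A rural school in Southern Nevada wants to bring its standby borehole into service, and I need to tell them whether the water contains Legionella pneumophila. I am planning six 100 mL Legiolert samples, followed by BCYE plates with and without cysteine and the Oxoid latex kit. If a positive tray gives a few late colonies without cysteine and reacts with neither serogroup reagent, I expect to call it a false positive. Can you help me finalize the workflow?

Record that tray as presumptive L. pneumophila. In your region's groundwater, some Legiolert wells containing the species give just that late, thin growth and negative latex, so those tests cannot clear the borehole. MALDI-MS or mip qPCR depends on neither trait and largely recovers these positives. Work straight from the well fluid, as purifying colonies adds two days or more for little gain. Here is the MALDI-MS route.

1. Centrifuge 1 mL from a large positive well at 13,000 × g for 2 minutes.

2. Wash with 1 mL LC/MS-grade water, resuspend in 300 µL and add 900 µL ethanol.

3. Centrifuge, draw off all supernatant and air-dry for at least 5 minutes.

4. Resuspend in 25 µL 70% formic acid, add 25 µL acetonitrile and centrifuge again.

5. Dry two 1 µL spots of supernatant and overlay each with 1 µL HCCA matrix.

If neither spot confirms, test more positive wells before calling the tray false. As soon as one spot scores above 2.00 for L. pneumophila, tell the school that the borehole is positive.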